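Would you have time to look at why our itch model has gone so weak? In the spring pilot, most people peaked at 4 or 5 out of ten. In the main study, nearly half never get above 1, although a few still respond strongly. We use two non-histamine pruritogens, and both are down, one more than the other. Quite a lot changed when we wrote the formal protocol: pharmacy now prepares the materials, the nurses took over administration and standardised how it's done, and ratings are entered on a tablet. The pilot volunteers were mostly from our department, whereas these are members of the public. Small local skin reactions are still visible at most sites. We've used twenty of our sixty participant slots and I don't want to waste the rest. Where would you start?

I'd start with administration. When two substances weaken together but a few people still respond strongly, my best bet is that the dose often misses the superficial itch fibres. Injections may be too deep, or pricks or spicules applied too gently. A local reaction can come from the puncture alone.

Pause recruitment, watch the nurses beside whoever ran the pilot, and sort your twenty results by nurse and batch. Injections should go in almost flat, bevel up, and raise a tense, pale bleb. Spicules need to lodge in dry skin.

Preparation comes next, especially as one substance suffered more. Compare concentration, diluent, filtration and storage with the pilot. Peptides stick to filters and plastic, so use low-binding materials and fresh aliquots. If you use cowhage, heat sterilisation inactivates it.

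Then try the tablet yourself. Keep the pilot's anchors and prompt every 15 to 30 seconds, since late ratings miss the peak. Your colleagues may also have expected more itch, but I doubt that explains everything.

The quickest test, ethics permitting, is to retest four to six pilot volunteers with both techniques crossed with both preparations, using coded materials and recording peaks on paper too. Adopt whichever restores the itch. If everything works, suspect the population and screen for responders. If nothing does, replace the stock. Analyse the first twenty separately if the protocol changes.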